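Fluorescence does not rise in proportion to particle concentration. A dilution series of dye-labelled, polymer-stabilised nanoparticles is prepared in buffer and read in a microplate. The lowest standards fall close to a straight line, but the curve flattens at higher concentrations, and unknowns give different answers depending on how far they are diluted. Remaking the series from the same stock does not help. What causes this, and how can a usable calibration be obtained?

The likeliest cause is the inner filter effect. At higher concentrations, the particles absorb and scatter the excitation light, and the dye reabsorbs some emission, so each additional particle contributes less signal. Remaking the series reproduces the same optics. The usual cure is to calibrate only over the low, linear range and dilute unknowns into it.

Three checks separate this from the main alternatives:

- Measure absorbance in the wells at the excitation and emission wavelengths. Inner filtering becomes noticeable above roughly 0.05 to 0.1. Dilute further, or use a smaller volume with top reading.
- Reread at lower gain. If the curve straightens, the detector was saturating. Set the gain so the highest standard gives about 80% of full scale, then keep it fixed.
- Compare DLS at low and high concentrations, and check for signal drifting after mixing. Aggregation or settling is less likely with stabilised particles, but would call for lower concentrations or a different buffer.

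Self-quenching between dyes within a particle does not normally explain this curve, because dilution leaves the loading per particle unchanged.

For the calibration, prepare about eight twofold dilutions in triplicate, plus blanks, in a black plate. Match the volume, pH and sample matrix to the unknowns. Subtract the blank and keep the range in which standards back-calculate to within about 10 to 15% of nominal. Plotting signal divided by concentration shows the bend much more clearly than R² does.

Read each unknown at three dilutions, and accept the result when at least two fall in range and agree after correction. If they still disagree, spike in a known amount of particles to test for matrix interference, and read an ultrafiltrate to check for released dye.

If you cannot dilute, a nonlinear fit with matrix-matched standards works while the curve is still rising clearly, but readings near the plateau cannot give reliable concentrations.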